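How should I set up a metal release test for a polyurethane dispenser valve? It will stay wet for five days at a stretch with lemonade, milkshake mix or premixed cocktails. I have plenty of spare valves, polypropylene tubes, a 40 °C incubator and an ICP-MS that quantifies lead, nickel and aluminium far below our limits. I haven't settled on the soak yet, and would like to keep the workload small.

Detection limits tend to be the first worry, but your instrument has room to spare. The difficulty is covering several unlike products with as few conditions as possible. That tempts people to pick whatever sounds most corrosive, yet dissolving power is selective, and the best liquid for removing one ingredient can be poor for the next.

For metals the obvious pick is 3% acetic acid. It suits your lemonade and usually wins for aluminium, but it could understate release for the milkshakes and cocktails, and pass an unsuitable valve.

Elastomers have no single dependable worst-case liquid. Lead or nickel can be barely measurable in acid and far higher in 50% ethanol, enough to fail, perhaps because ethanol extracts additives that carry them. Use both liquids, and save work by omitting water and 10% ethanol. Give separate replicate pieces 2 mL per cm², cut edges included, for ten days at 40 °C, with blanks for each liquid. Pass or fail each element on its worse result.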